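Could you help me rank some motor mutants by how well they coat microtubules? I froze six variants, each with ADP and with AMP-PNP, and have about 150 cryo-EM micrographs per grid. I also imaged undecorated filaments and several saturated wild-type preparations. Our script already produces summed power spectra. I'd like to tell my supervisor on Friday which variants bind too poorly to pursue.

Base Friday's decision on how much motor density surrounds the filaments. Your spectra will tempt you to rank by the 80 Å layer line, but that signal also depends on rigidity. A mutant that fills every site while rocking can land near the bottom.

First, align and sum segments in real space, including those that look empty. Average along the axis and scale to the tubulin wall, comparing like protofilament numbers and defocus.

Next, integrate the density outside the wall over a generous band, since rocking flattens peaks. Call this M, and calculate coverage as C = (M − M_bare)/(M_saturated − M_bare). Let the scatter among your wild-type preparations set the threshold, and bootstrap over micrographs for error bars.

Only then consult the spectra. High C with a feeble line means bound but disordered, so keep that variant, although it may reconstruct poorly.

This score is not well validated, and very mobile heads can escape it. Before any doubtful rejection, run co-sedimentation in the grid's buffer and nucleotide, including a tube without microtubules.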